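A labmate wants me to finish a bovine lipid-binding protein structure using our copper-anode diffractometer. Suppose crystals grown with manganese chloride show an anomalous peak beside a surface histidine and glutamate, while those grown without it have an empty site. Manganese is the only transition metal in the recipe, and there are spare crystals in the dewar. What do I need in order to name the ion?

Our source gives me one energy, about 8.05 keV. Manganese has a substantial anomalous signal there and zinc has a weak one, so a partly occupied manganese site could look just like a mixture. The empty control only tells me that the salt is needed. A site with that behavior may still contain zinc nobody put in.

To identify the occupant, I need a change across an absorption edge, which means sending a crystal to a tunable beamline. I'll ask for fluorescence excited at around 12 keV. If there is no zinc, the normal manganese confirmation will serve. If there is, I want data near 9.60 and 9.70 keV as well as 6.50 and 6.60 keV, all from that crystal. Other metals in the spectrum need bracketing too. I'll keep phases and resolution fixed and try scaling the maps to ordered sulfurs. A jump at one edge means one metal, and jumps at several mean a mixture.

Until I get beamtime, I'll model manganese provisionally and write that zinc has not been excluded.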